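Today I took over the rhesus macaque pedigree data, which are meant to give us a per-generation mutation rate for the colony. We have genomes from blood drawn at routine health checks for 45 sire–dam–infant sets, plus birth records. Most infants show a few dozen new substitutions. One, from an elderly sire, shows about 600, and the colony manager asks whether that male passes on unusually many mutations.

Before blaming his sperm, I should remember that we only sampled his blood. If a blood clone has shed part of a chromosome, ordinary alleles he transmitted from that part would be scored as new. They would phase to him and fill half the infant's reads, so neither observation would settle anything. His coverage could pass too.

Location is what I need. I'll map the 600 along the assembly. If they form one block, I'll compare the heterozygous-to-homozygous ratio there in sire and dam against the other adults. Colony inbreeding also produces homozygous runs, but wouldn't by itself explain an infant allele absent from both parents. Rare supporting reads in the homozygous parent, including at discarded sites, would be telling. Banked non-blood tissue should show those sites as heterozygous.

If that holds, I'll mask the block, reduce the callable genome accordingly and see whether the infant fits our own age trend. Human counts won't serve as a baseline, and I don't know how common such clones are in macaques. Only a widely scattered excess would keep his germline under suspicion.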